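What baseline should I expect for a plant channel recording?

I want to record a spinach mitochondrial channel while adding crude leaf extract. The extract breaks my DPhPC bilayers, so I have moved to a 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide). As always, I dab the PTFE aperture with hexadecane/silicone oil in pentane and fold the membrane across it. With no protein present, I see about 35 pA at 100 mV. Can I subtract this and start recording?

Best answer: Change your pretreatment first. Pure DPhPC seals with or without silicone oil, but this blend is reported to leak with it and to seal with hexadecane alone. Subtracting a constant would leave any noise or drift from the leak in your channel records.

Get a chamber and film with no silicone residue, since folding another membrane leaves the old oil around the rim. Apply a drop of 4% v/v hexadecane in pentane and let it dry for about two minutes. Form the hybrid and wait five to ten minutes.

Before adding protein, calculate G = [I(V) − I(0)]/V from steady currents. If your current at zero volts is negligible, you now have 0.35 nS, whereas a usual target is below 0.1 nS. Check capacitance too, because an oil plug also insulates well.

The evidence is qualitative and covers only one short copolymer. To confirm the cause on your rig, make several membranes of each composition with each pretreatment. Extra conductance only in hybrids with silicone oil points to that pairing.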